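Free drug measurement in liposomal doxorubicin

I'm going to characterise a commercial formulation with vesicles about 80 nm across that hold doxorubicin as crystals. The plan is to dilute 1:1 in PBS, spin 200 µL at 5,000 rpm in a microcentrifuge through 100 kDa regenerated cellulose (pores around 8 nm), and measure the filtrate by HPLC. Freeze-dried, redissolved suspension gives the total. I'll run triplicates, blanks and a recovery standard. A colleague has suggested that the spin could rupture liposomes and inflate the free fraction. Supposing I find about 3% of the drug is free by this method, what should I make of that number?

Rupture deserves a calculation, because releasing just 3% of the cargo would explain the whole reading. In a typical microcentrifuge, 5,000 rpm gives roughly 2,000 g, and a few millimetres of liquid then exerts about one bar or less. Across an 8 nm pore, that produces a bilayer tension of roughly 0.2 mN/m, well below the several mN/m or more needed for lysis. The vesicles are ten times wider than the pores, and their crystalline drug would also have to dissolve to escape. Twofold dilution in nearly isotonic PBS adds little osmotic stress and, over a short preparation, should cause little leakage.

The surfaces could bias the result the other way, since doxorubicin adsorbs to filters and plastics. Regenerated cellulose binds relatively little, and the recovery standard will reveal any meaningful loss if it passes through the same device near the expected filtrate concentration. Even a 20% loss would mean a true value of only about 3.8%.

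Freeze-drying can damage vesicles, but it is applied only to the total sample, where release is wanted. Doxorubicin is not volatile, and redissolving in a solvent that dissolves the lipid should recover it. A 10% shortfall would shift the answer by only about 0.3 percentage points.

With acceptable recovery and the twofold dilution accounted for, the result can be taken at face value: about 3% of the doxorubicin is free and about 97% is liposome-associated. Rupture during this gentle spin is an unlikely explanation.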